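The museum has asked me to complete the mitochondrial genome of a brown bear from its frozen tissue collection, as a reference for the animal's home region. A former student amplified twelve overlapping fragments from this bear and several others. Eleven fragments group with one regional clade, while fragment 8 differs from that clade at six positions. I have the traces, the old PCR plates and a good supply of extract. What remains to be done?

Six differences confined to one product make me wonder whether this assembly contains two bears, since mtDNA should have one history throughout. Simply getting fragment 8 to repeat would leave eleven fragments of untested origin. Most often the outlier is the interloper, but it could be all I have of the right animal.

First, I will list the differences from a bear reference, find the best-fitting clade, and note both surplus variants and missing markers.

Second, I will search for a clade that accounts for the misfits, including among the student's other bears, and see whether the change coincides with the ends of fragment 8.

Third, I will weigh the conflicts. Coding transversions and indels count 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths nothing. Leaving out private variants, I will sum the conflicts with each clade and keep the lower total. A total of 3 merits investigation, and 6 points strongly to a composite. Those cutoffs rest on limited human data, so for bears I will let the bench decide. Close relatives, short fragments or poorly known clades could hide a swap behind a low total.

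Fourth comes the part that matters most. The old plates stay in the freezer, since any mistake is already in them. From the extract, I will amplify fragment 8 with both overlaps, and also diagnostic stretches of the majority. One majority fragment is the minimum, but I have enough DNA for all eleven, and several could have been exchanged.

Fifth, I will assign each new sequence by itself. If fragment 8 joins a reconfirmed majority, I substitute the entire fragment. If the others move to join fragment 8, I start the genome over. If everything repeats and suits one clade, the variants are this bear's own. If two clades remain, I pursue contamination or nuclear insertions.

Finally, I will verify clade markers and raw overlap reads, without patching single bases. I will also look for a near-identical genome in the batch and check whether that bear received this one's fragments.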